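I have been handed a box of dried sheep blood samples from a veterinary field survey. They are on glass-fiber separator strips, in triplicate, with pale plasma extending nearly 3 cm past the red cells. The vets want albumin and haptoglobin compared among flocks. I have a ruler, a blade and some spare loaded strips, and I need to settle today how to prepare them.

I could make a flock look protein-rich just by cutting near the cells, where yield per area may almost double. I cannot assume distances from scant human data suit sheep, so I will first assay the spares in 5 mm slices. If they agree, I will drop the nearest 5 mm and extract a single piece reaching to 20 mm, averaging out the shallow slope. For offsets shared by a replicate's proteins, my multiplier will be the triplicate's mean total protein over that strip's total. I will keep unscaled numbers too, as animals really differ.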